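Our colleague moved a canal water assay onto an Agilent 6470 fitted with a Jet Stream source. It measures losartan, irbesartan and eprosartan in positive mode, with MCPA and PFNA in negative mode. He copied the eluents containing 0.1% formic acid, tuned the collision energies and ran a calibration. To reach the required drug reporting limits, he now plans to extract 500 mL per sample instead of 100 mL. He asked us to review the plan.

The larger extraction offers at most five times more analyte and brings more matrix with it. Changing the additive may offer more. On a Jet Stream source, most sartans can produce about tenfold more [M+H]+ signal in 1 mM ammonium fluoride than in 0.1% formic acid. Treating fluoride as a modest aid for negative mode misses this. In fact, herbicides such as MCPA and perfluorinated acids such as PFNA are likely to change by only 20–40%.

The size of the gain is not well established across instruments, so he should verify it on the 6470 as follows.

1. Prepare eluent with 1 mM ammonium fluoride and no formic acid, and examine each analyte in both polarities.
2. Select a standard that will stay linear after at least a tenfold increase. Start around 10 ng/mL with 2 µL injections, and dilute if necessary, because a saturated peak understates the gain.
3. Acquire replicates under both conditions, with a thorough flush between them. Open the acquisition windows, since retention depends on pH.
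4. Compute gain as mean fluoride area divided by mean formic acid area. Do this for each compound, as individual sartans may gain less.
5. Choose the additive that suits the most strongly affected analytes. MCPA and PFNA can stay in the same run through polarity switching.
6. Dilute until the weaker transition gives a signal-to-noise ratio of 10. That concentration tells him whether 100 mL is enough.
7. Evaluate canal extracts using matrix effect = 100 × (spiked extract area − unspiked extract area) / solvent standard area. The target is 80–120%.

If sewage-affected samples need cleanup, he can apply them at neutral pH to a mixed-mode weak anion exchanger, rinse with methanol and elute with ammoniated methanol. He should retain labeled surrogates because some suppression can survive this treatment.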